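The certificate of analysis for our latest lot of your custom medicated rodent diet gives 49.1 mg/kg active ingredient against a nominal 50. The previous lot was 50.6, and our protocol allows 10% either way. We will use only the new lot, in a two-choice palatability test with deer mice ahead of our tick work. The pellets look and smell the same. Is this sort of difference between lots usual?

Yes, that's entirely usual. The new lot is at 98.2% of nominal and the previous one was at 101.2%, both comfortably inside your allowed range of 45 to 55 mg/kg. A 3% gap is within ordinary mixing, sampling and assay variation for medicated feed. Since you're using only the new lot, it won't enter your comparison, and you can go ahead without adjusting or retesting anything. Just record the lot number and use 49.1 mg/kg when calculating the dose consumed.

For the palatability test itself, a few things will help:

- Use the same base diet without the active ingredient as the alternative, ideally with a similar pellet size and age, so that any preference reflects the drug.
- House the mice singly if your protocol allows, and give them a few days with plain diet in both feeders first.
- Offer more of each diet than a mouse can eat in a day, weigh at the same time daily, and swap feeder positions to cancel side preferences.
- Search the bedding before weighing, because deer mice cache food and hoarded pellets can look like intake. Feeders that prevent whole pellets being removed keep the two diets from getting mixed.

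Keep the remaining diet sealed and stored as labeled, and check that its expiry date covers the tick work too.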